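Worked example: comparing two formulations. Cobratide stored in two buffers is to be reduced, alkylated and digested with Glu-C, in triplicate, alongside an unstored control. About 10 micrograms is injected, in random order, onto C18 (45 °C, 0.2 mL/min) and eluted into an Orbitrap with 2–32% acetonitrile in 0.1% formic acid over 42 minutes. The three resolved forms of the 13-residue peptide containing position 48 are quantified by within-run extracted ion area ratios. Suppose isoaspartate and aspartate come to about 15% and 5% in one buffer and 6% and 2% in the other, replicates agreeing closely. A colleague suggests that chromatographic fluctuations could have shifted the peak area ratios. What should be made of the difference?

The readout is the ion current from three forms of one peptide, with the aspartate and isoaspartate forms each 0.984 Da heavier than the asparagine parent. The parent's first carbon-13 isotope peak lies close to that mass and could imitate deamidation if it co-eluted. Here the forms are chromatographically resolved, so that signal stays at the parent's retention time.

Chromatographic fluctuations could alter the ratios by changing peak overlap or the solvent composition in which each form ionises. However, total deamidation is about 20% against 8%, so the relative response would have to shift nearly threefold, and do so consistently with buffer identity. Within-run ratios cancel changes in injection amount and overall sensitivity, and closely related peptides on a shallow gradient should respond similarly to small drifts. Random injection order and closely agreeing triplicates leave this explanation very little room.

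A more real source of the same signal is deamidation during reduction, alkylation and digestion. It proceeds through the same succinimide, so the roughly 3:1 ratio of isoaspartate to aspartate supports the chemical assignment without showing when the change occurred. The unstored control measures this background. If storage had done nothing, both samples would resemble that control, and if the buffers were equivalent, they would resemble each other. Under matched digestion conditions, the shared background can be no more than about 8% and cannot create a 12-point gap. Carried-over buffer would have to shift the digestion pH substantially to do so, which is unlikely in a properly buffered digest.

The difference should therefore be accepted as real: the first buffer permits more deamidation at position 48, by about 12 percentage points, and the second preserves that site better under these storage conditions. Subtracting the unstored control will give the amount attributable to storage, and will tend to make the ratio between buffers greater than the raw 2.5-fold.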